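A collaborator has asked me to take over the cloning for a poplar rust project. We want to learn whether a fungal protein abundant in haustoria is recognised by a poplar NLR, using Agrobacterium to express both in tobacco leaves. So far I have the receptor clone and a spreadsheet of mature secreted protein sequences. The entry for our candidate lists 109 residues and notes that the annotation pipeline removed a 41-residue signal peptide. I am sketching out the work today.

Forty-one residues is a lot to assign to a signal peptide, and the spreadsheet has already discarded them. Some may belong to the working protein. A candidate cut at such a distant site can appear inactive even though a slightly longer version, or the untrimmed one, would cause strong necrosis. The reverse also occurs, with an effector going unnoticed until its signal peptide is deleted. I therefore need several starting points from the outset.

My most important request is for the entire spliced coding sequence, including the original start and stop codons. Once that is cloned, PCR can supply the rest. I will submit its translation to both SignalP and PrediSi and record each boundary. Even agreement would not reassure me this far beyond 30 residues.

The panel will contain proteins beginning at native residues 1, 21, 26, 31, 36 and 42, with an extra member if a predictor offers another site. For k residues removed, the forward primer adds a start codon ahead of nucleotide 3k + 1. That puts my five truncations at positions 61, 76, 91, 106 and 124. One reverse primer covering the native stop serves them all. If I can manage only two initially, I will choose those beginning at residues 1 and 21.

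I will use a single vector throughout so that its effects cannot be confused with insert length. Every member gets patches with and without the NLR, on replicate leaves that also carry a proven recognition pair.

One member giving reproducible NLR-dependent necrosis is enough to support recognition. A response from the intact protein but not the shortest would point to excessive trimming. I would take negatives into resistant and susceptible poplar if practical.

My report should say that this design draws on only a couple of effectors, and that finding an active start does not identify the natural cleavage site. That would need direct measurement.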